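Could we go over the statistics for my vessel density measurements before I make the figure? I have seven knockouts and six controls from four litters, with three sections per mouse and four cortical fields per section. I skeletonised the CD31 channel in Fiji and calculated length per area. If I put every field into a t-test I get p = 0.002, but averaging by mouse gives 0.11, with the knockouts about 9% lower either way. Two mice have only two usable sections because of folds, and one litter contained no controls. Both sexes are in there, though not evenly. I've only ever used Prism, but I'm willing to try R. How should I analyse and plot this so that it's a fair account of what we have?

The mouse is your experimental unit, so 0.11 is the fairer result. The 0.002 treats correlated fields as independent animals.

1. Average fields within sections, then sections within mice. Keep the two mice with two sections, as their means are only slightly less precise.
2. Account for litter. In Prism's multiple linear regression, fit the 13 means with genotype and litter as categorical predictors. The litter without controls contributes nothing to that genotype estimate, but belongs on the plot.
3. Commit to that model before running it, and report the per-mouse t-test alongside. Add sex only as a sensitivity check, since 13 mice can't support interactions.
4. Plot one point per mouse, coloured by litter and shaped by sex, with group means and the estimated difference with its 95% confidence interval. Give the sampling and fold exclusions in the legend.

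R is optional. With lmerTest and field-level data, use `lmer(density ~ genotype + litter + (1|mouse/section))`, coding litter as a factor. Expect a similar answer.

Your unadjusted numbers imply knockouts are 9% lower, with an interval from roughly 20% lower to 2% higher, so both no effect and a meaningful reduction remain plausible. Settling it would take a new, adequately powered littermate cohort, as extra fields will add little.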